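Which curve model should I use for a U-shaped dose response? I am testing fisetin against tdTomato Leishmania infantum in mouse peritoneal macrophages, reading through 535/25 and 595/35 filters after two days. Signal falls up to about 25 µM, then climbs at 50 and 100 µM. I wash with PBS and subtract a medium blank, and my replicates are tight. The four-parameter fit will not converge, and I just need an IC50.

Get the IC50 by counting stained amastigotes, because no curve model can tell you which part of that signal came from parasites. Flavonol aglycones such as fisetin glow mainly green, but at your upper doses they can raise the red reading too, despite PBS washes and blanks. Spectral overlap from cell-associated compound is the likely explanation, though it is unproven.

Rerun the doses and vehicle on chamber slides. Fix, stain with Diff-Quik and examine 200–500 macrophages per culture under oil. Your index is the percentage infected times the average number of amastigotes per infected cell. Feed 100 × (1 − treated index/vehicle index) into your nonlinear fit.

You can check the explanation by dosing uninfected macrophages, washing them and reading them. Exclude fluorescence at any dose that reads beyond vehicle variation, as well as your rising 50 and 100 µM points. If the remaining doses do not straddle 50% inhibition, report them only as individual inhibition values.

Also measure two-day macrophage toxicity and give CC50/IC50, since fisetin may harm the host cells at active doses.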